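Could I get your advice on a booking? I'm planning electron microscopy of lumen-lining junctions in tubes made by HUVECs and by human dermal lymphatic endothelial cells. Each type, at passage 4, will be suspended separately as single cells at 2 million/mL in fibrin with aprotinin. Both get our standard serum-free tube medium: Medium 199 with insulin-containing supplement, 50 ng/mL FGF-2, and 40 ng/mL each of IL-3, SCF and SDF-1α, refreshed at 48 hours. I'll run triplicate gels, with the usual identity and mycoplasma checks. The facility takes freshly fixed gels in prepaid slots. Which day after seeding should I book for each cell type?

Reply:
The date depends on when each gel contains open lumens shared by neighbouring cells, since a vacuole inside one cell will not give you the junctions you want. At 2 million cells per mL, HUVECs in this kind of medium should vacuolate during the first day, connect during the second and form multicellular tubes by about 72 hours. Waiting much longer without pericytes adds a risk of regression.

The matrix gives me little reason to shift that estimate. Aprotinin restrains the plasmin that would dissolve your fibrin while sparing the membrane metalloproteinases that cells use to make room for lumens. Passage 4 is also early enough for both cell types, and your feed at 48 hours should carry the HUVECs through the third day.

My hesitation is whether the medium transfers to lymphatic cells. The combination of IL-3, SCF, SDF-1α, FGF-2 and insulin is tailored to blood vascular endothelium. Lymphatic cells can respond to several of those ingredients, particularly FGF-2, but their survival and sprouting usually lean heavily on VEGF-C signalling through VEGFR-3. Your gels have no added VEGF, serum or supporting cells to cover that need. They might form tubes on schedule, but they might also remain rounded or die, in which case a later booking would buy you nothing. Identity and mycoplasma checks would not reveal this.

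Book day 3 for the HUVECs, which I am fairly sure will work, and leave the lymphatic slot unpaid for now. First run one small lymphatic pilot in your standard medium with and without VEGF-C, alongside HUVECs, and examine confocal sections on days 3 and 5 for open lumens bounded by more than one cell. Then book a fresh lymphatic run for the earliest day and condition that shows them, because at present I could not name a day for those cells that deserves your money.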